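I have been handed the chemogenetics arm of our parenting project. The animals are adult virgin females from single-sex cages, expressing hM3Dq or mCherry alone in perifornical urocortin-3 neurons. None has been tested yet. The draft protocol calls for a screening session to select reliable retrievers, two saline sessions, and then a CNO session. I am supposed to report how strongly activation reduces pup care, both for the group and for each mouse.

What catches my eye is that these virgins would meet pups three times before receiving CNO. Each meeting teaches parenting. With optogenetic activation of these cells, even one unstimulated first encounter can leave care resistant to later stimulation. Using a drug does nothing to prevent that learning, so I could erase the effect before measuring it.

I will drop the screen and activate the neurons during the very first encounter.

1. I will habituate the mice to the room, handling and saline injections, all without pups.
2. Both groups will receive CNO, saline, then CNO, with matching doses and injection-to-test delays. I will fix the spacing at two days to allow washout. Counterbalancing would give half the mice an unstimulated introduction.
3. I will place two pups aged one to four days opposite the home nest and remove them five minutes after first snout contact, or at once after a bite.
4. I will record pups retrieved, latency, nest time with pups and investigation bout length. Non-retrievers stay in with censored latencies.
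5. I will test the group-by-session interaction, expecting controls to improve and the deficit to emerge mainly at the second CNO session. A dull first session is no reason to stop.
6. For fraction retrieved and fraction of time in the nest with pups, I will calculate d = saline − second CNO, then z = (d − mean control d)/s, with s the pooled within-group standard deviation of d. Their average is my suppression score.

That score is unvalidated. I need to confirm that controls improve, that scores agree with latency changes and spread more than in controls, and that locomotion and expression do not explain them. I will also compare groups on saline, since lingering suppression would shrink the scores.

The order evidence is slim and optogenetic, so I will pilot both orders if we have spare mice. My design also cannot separate acute from cumulative effects.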